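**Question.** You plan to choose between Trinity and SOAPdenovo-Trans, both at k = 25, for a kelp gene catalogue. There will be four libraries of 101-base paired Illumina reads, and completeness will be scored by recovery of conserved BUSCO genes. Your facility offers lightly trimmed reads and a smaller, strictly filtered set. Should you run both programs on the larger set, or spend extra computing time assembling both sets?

**Model answer.** The first option judges unlike candidates after a single preparation. Whichever happens to suit that preparation gains an advantage, which is easily mistaken for ability. The repair enzyme APE1, for example, cuts ordinary baseless DNA sites in its standard buffer but barely touches those carrying a peptide. For unknown reasons, it does cut them at lower magnesium and pH.

Here the preparation is trimming. On plant reads, light trimming slightly improves Trinity's completeness but can halve BUSCO recovery with SOAPdenovo-Trans at k = 25, probably because leftover errors or adapters disrupt its graph. In kelp this is only a suspicion, but the first option could reject a good assembler without revealing why.

I would therefore assemble both sets. I would correct the raw reads with Rcorrector and have the strict set made in Trimmomatic, with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if nearly a quarter are lost. On that set I would also try SOAPdenovo-Trans at k = 21 and with multiple k-mers, where it can match or beat Trinity, and then compare each program's best assembly.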